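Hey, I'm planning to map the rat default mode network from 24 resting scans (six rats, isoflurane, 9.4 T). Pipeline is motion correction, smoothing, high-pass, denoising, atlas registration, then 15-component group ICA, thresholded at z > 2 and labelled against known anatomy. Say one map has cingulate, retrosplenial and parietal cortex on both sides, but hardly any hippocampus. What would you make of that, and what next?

Hippocampal signal could drop out at a few points between the rat and your map. At acquisition, isoflurane can weaken its coupling to cortex, while distance from a surface coil and susceptibility near the ear canals can reduce sensitivity, especially ventrally. That could readily leave it below z = 2, but would not create a bilateral cingulate, retrosplenial and parietal pattern. Smoothing and registration errors would mainly blur its edges.

At the ICA step, you might wonder whether 15 components are too few. Low orders tend to merge networks, whereas higher orders split them, so adding components is more likely to separate hippocampus from cortex than to restore it. Fifteen is reasonable for large rat networks, and your map shows the expected core without obvious merging. The hippocampal variance may simply sit in another component.

I would label this the default mode network, predominantly its cortical part. Weak hippocampal involvement is unsurprising in anesthetized rats and does not show that the region is disconnected. Next, inspect the unthresholded map, the other components and hippocampal temporal signal-to-noise. Then proceed with dual regression to get individual maps, adding a retrosplenial seed analysis if hippocampal coupling matters to your question.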